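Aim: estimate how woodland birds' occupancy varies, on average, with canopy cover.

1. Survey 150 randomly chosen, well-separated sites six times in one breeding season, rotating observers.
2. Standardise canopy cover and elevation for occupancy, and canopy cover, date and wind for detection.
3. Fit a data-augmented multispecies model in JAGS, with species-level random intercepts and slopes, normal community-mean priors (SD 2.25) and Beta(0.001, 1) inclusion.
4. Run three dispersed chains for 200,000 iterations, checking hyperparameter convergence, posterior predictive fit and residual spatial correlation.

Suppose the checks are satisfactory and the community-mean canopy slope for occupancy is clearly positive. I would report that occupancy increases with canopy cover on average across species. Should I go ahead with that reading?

A bird present at a site must be noticed before it reaches your data, and dense canopy could make that harder. This would distort the occupancy slope if ignored, but canopy appears in both parts of your model, and six visits provide the information to separate them. Date and wind cover other likely causes of missed birds, while rotating observers keeps skill from tracking habitat. Birds may move in and out during the season, but for territorial breeders that mainly shades occupancy towards site use and is unlikely to create the trend.

Some species will be missed at every site. Augmentation allows for them, although their slopes come from the community distribution and add no independent evidence. They therefore cannot manufacture a positive mean. The Beta(0.001, 1) prior looks severe, but it approximates a scale prior on richness and discourages the estimate from drifting up to the augmentation limit. Its influence would matter more if you were reporting total richness, whereas the slope is informed mainly by the species you recorded.

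The averaging could also mislead if a few common canopy specialists dominated it. Random slopes guard against that by giving each species its own response, with poorly recorded species contributing less certain information. Some can decline while the mean is positive, which your wording allows. A zero-centred prior with SD 2.25 on standardised covariates is broad and favours neither direction. Elevation, the obvious confounder, is included, and your checks give no sign of poor fit or leftover spatial structure. You are also claiming an association, without saying that adding canopy would cause an increase.

None of these risks seems likely to overturn the result, so I would go ahead as planned and report that occupancy increases with canopy cover on average across species. I am fairly confident in that reading for the community and season surveyed.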